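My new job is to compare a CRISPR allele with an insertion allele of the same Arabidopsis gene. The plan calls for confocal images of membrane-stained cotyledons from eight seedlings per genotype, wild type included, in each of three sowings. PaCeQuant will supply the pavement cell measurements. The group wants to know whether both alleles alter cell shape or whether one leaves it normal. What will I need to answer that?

Ordinarily I would run a PCA and call any allele overlapping wild type normal, but that could lose a gain in lobing. PaCeQuant often gives smaller, smoother cells than semi-manual outlining, and a mutant that is more lobed by hand can blend into the control cloud. A strong loss would still show.

For an overlapping allele, then, I need my own sample. With genotypes hidden, I'll outline all in-focus cells touching a diagonal across each mutant and control image, at least 60 per genotype per sowing. I'll test area, circularity (4π × area / perimeter²) and solidity (area / convex hull area) separately, using plant means.

A mismatch won't tell me which method is right. For that I'll trace every complete cell in a few fields per genotype, pair them with the software's outlines, and analyze both sets identically. If the program is dropping or dividing big, convoluted cells, my first attempt at a remedy will be to take those three measures from the diagonal sample.

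I'll call an allele normal only when its hand-measured confidence intervals rule out a difference we would care about.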